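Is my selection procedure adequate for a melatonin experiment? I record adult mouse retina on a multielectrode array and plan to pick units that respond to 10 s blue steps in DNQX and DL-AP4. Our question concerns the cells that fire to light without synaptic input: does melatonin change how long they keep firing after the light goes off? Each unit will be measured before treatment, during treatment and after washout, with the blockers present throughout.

Yes, selecting under blockade suits this experiment.

It falls short when the aim is to find ipRGCs of every type. Cells with weak melanopsin currents probably need synaptic drive to spike, so a survey can miss about two thirds of its candidates. In that case you would also run a cone-matched comparison at rod-saturating intensities before the drugs, and accept a pass on either test. Labs have had mixed success with that, and anyone adopting it should check it in melanopsin knockouts.

Your population, however, is defined by firing without synaptic input. A cell that stays silent in the blockers has no discharge for you to time, so you can use the standard procedure.

1. Dark-adapt for 90 minutes, and keep temperature and perfusion steady.
2. Wash in 80 µM DNQX with 130 µM DL-AP4. Make sure the fast responses to 500 ms flashes are gone.
3. Present 460 nm light for 10 s at about 15.7 log melanopsin-effective photons/cm²/s. Do this ten times, leaving 90 s between steps.
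4. Find each unit's peak rate with a 10 s window moved from light onset to 15 s past offset. Keep the unit if this exceeds its rate in the 10 s before the step at p < 0.0025.
5. Fix that list before treatment, so that cells silenced by melatonin remain in the analysis.
6. Repeat the series in melatonin and after washout, timing the return to baseline by one predefined rule. If firing outlasts the dark interval in pilot recordings, lengthen the interval for all conditions.
7. Run vehicle-only retinas on the same schedule to account for adaptation and rundown. Compare the within-unit changes, treating units as nested within retinas.

Describe your sample as cells with intrinsically driven spiking, probably enriched for M1, and keep your conclusion to that group.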